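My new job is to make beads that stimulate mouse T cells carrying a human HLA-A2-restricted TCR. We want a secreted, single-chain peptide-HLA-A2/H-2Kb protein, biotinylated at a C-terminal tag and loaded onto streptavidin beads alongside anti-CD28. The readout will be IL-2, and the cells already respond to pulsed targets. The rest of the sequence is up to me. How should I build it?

Random orientation on the bead is the obvious worry, but the single terminal biotin takes care of that.

I'm less comfortable copying a template into a protein assembled from two species, where the template's past success may mean little. My reflex would be mouse β2m, to match α3, with Y84A or a disulfide trap. Yet on mouse tumor cells, both versions of this chimera can go completely unrecognized. With no known cause, I can only suspect that a soluble form would do likewise. If so, I'd be adjusting coating density on beads that could never work.

I'll begin with human β2m, tyrosine left at 84, and H74L. That set has the strongest backing on cells, though no one has separated its ingredients. Before scaling up, I'll compare a small batch with irrelevant-epitope beads and pulsed cells, assaying undiluted supernatant. If only the cells stimulate, I'll change β2m species and groove residues one at a time.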